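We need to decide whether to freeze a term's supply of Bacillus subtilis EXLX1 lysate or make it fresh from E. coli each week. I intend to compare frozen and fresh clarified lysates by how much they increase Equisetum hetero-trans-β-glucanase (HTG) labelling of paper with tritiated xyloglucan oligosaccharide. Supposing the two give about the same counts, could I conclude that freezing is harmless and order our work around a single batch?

Most people would compare them at HTG's optimum, pH 5.5, but there EXLX1 adds little or nothing, so live and dead preparations can look alike. Stimulation is moderate at pH 6–6.8 and strongest at 4.5. Work at 4.5, with bovine serum albumin throughout and identically stored empty-vector lysates as controls. Subtract inactive-HTG blanks and divide each sample by its control. First confirm that counts track expansin dose at this pH, then try reading the frozen sample's activity from a fresh-lysate dose curve run alongside. Commit to freezing only if activity holds up within that dose-responsive range.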